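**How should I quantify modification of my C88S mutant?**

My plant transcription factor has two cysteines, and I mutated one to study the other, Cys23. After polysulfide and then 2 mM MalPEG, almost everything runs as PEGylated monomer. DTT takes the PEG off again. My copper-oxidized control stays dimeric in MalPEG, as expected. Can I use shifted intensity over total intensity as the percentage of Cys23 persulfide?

**Best answer**

Not from those lanes. Polysulfide may have joined your subunits through a sulfur bridge, which can break during MalPEG treatment and leave monomers with DTT-removable PEG. You could get exactly your result even if every subunit started out crosslinked. The copper control won't warn you, because ordinary disulfides survive MalPEG.

Split a fresh polysulfide reaction three ways: no label, MalPEG, and MalPEG followed by excess DTT. Load them next to each other on non-reducing SDS-PAGE, and don't boil them.

The no-label lane matters most. Divide its dimer intensity by the sum of its dimer and monomer intensities to estimate crosslinking. If it is all monomer, a persulfide or longer chain is a fair interpretation. If it contains dimer that vanishes with MalPEG, that material was probably bridged. Check C88S itself, since removing one cysteine can send its partner to another subunit.

The cleavage mechanism is inferred and the evidence is narrow, so let that lane tell you whether your protein behaves this way. For now, you can claim a DTT-reversible adduct that supports sulfur incorporation.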